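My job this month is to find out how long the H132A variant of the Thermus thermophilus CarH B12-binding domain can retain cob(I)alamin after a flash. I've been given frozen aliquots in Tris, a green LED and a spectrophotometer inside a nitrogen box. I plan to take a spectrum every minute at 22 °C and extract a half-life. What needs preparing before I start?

The aliquots need a different buffer. Like the wild type, H132A passes from Co(I) to Co(II) faster in Tris than in phosphate under anaerobic conditions. Using them as supplied would understate how long Co(I) can survive, however well my repeats agreed, and I might wrongly pin it all on the mutation or stray oxygen.

The effect is already known for this variant, so I needn't retest it. I'll exchange thoroughly into degassed phosphate before the flash, follow the slower decay at 388 nm, and write the buffer conditions beside the half-life.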